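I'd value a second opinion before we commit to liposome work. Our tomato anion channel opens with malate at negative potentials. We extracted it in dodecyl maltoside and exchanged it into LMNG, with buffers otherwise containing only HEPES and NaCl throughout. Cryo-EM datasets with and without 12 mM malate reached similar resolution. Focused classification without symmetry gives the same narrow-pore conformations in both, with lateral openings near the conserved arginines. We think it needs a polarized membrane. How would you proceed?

The standard reading is that a bilayer or voltage is missing, and its weakness is that it overlooks anything in both samples that competes with the ligand. That matters when cholesteryl hemisuccinate is present, because its sterol can enter lateral openings while its succinate takes the malate-binding arginines. Your protein saw only maltoside detergents, HEPES and salt, so that cause is absent. You have also searched for asymmetric minority states. Go ahead with the membranes.

1. Use your recordings to choose a malate concentration and voltage that give high, sustained activity. Check how much activity remains at zero voltage, the condition your present particles experience.
2. Reconstitute the purified channel and confirm that it still responds to malate. An inactive preparation would also give matching structures.
3. Image it in nanodiscs with and without malate. This tests the bilayer alone, since a nanodisc cannot hold a voltage.
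4. Make sealed proteoliposomes and generate a potential, for example with a potassium gradient and valinomycin. Verify it with a voltage-sensitive dye. An open anion channel can collapse the potential, so use impermeant counterions where possible and check with malate present. Establish the protein's orientation too, because that sets the polarity it feels.
5. Freeze polarized and unpolarized vesicles, each with and without malate. Process all four equally, classifying on the pore without symmetry and comparing side chains and pore contents as well as backbones.
6. Measure the radius of each pore, both with and without any modeled lipids. Bare chloride needs roughly 1.8 Å, but clearing that value does not establish conduction.
7. Test a candidate open state by simulation under voltage, and check its new contacts with mutants in patch clamp.

Meanwhile, you can report that you detected no malate-dependent conformational change in detergent at zero voltage. Your explanation is a reasonable hypothesis, and these experiments will test it.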